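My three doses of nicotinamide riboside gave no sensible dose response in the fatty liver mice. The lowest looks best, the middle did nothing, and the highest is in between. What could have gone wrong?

My best bet is noise around a small or absent effect. Liver fat varies widely between mice, so small groups easily fall into that order. Plot individual animals with confidence intervals, and check that untreated mice developed clear steatosis.

Next, look for cage effects or unequal starting weights, especially if each dose occupied one cage. Then check delivery, since nicotinamide riboside degrades in water and intake varies. Review preparation records for swapped doses too.

Liver NAD+ in snap-frozen tissue is the quickest clue. No rise suggests a delivery or sampling problem, while similar rises across doses suggest a plateau. A true reversal is least likely.

If you repeat, use 10 to 12 weight-matched mice per group across several cages, fresh daily solutions, about 400 mg/kg/day as a reference dose, and liver triglyceride as the endpoint.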